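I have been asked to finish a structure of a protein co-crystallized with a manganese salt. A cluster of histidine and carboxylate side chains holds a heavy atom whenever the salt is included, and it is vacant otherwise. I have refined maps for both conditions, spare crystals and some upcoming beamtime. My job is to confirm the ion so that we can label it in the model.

Needing the salt doesn't prove that manganese dominates. Stray zinc generally binds these ligands more tightly, and a half-zinc site would still jump about threefold at the manganese edge. I'll take an emission spectrum near 12 keV, then collect anomalous data on one crystal at 6.50/6.60 keV for manganese, at 9.60/9.70 keV for zinc, and across any other detected metal's edge. I'll compare site peaks after normalizing to sulfur. Jumps at two edges mean a mixture. I'll write manganese alone only if adequate data show its jump and no competitor's.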